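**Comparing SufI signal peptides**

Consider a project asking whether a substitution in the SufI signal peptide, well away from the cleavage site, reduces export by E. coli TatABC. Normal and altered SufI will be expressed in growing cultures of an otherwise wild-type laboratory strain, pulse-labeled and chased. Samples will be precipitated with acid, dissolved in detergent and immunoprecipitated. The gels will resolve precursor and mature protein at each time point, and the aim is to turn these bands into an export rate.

Use the appearance of mature SufI as the measure of export. That reading fails in proteoliposomes rebuilt from octyl glucoside extracts, which need added MPIase glycolipid to transport and then leave the signal peptide on the transported protein. In this project, export takes place in intact cells. Their membranes already contain MPIase, and signal peptidase processes SufI as it reaches the periplasm. Detergent is added only after export has been stopped, so neither a supplement nor a change in scoring is needed.

Subtract local background from both bands and correct for any labeled residues lost with the signal peptide. At each chase time, divide the mature signal by the sum of the mature and precursor signals. Include a twin-lysine variant and a strain lacking TatABC to show that processing depends on Tat, and keep expression levels similar, since the pathway is easily saturated.

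Plot the mature fraction against time for independent cultures. If it rises consistently more slowly for the altered protein, conclude that the substitution impairs export.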